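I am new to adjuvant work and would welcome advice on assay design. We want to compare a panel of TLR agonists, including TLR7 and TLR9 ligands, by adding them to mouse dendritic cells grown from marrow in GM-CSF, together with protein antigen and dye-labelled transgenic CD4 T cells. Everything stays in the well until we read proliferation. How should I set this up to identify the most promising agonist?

Design it to measure stimulation and suppression separately. Your ligands induce nitric oxide and prostaglandin E2 in these cultures, so a potent agonist can give less proliferation than antigen alone.

1. Plate vehicle and each agonist with and without antigen. The antigen-free wells reveal killing that does not depend on priming.
2. At setup, give replicate sets solvent, L-NMMA at 40 μM, indomethacin at 10 μM, or both. This is the essential step. NO synthase inhibition achieves little alone, cyclooxygenase inhibition helps somewhat, and together they act synergistically.
3. Read dye dilution, viable numbers and CD4 death on day four. Test supernatants for nitrite and PGE2, and titrate the inhibitors against what remains if recovery is partial.
4. Express each response as a multiple of antigen alone with the same inhibitors.
5. Present the doubly inhibited and uninhibited results side by side. Be wary of a rescued leader that also gives the deepest suppression and highest mediator levels.
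6. Confirm the order in mice about eleven days after immunisation, since low suppression is only a tentative predictor. Keep the inhibitors as culture tools.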